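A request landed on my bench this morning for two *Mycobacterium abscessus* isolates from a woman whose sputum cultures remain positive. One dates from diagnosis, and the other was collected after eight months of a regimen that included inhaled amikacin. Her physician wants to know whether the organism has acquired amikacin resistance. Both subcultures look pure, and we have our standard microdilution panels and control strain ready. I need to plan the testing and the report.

With serial isolates of this species, I first ask whether broth could hide the change. That happens with durlobactam, where loss of the penicillin-binding protein PonA1 can raise the minimum inhibitory concentration (MIC) more than sixteenfold on agar while barely moving it in liquid. This request concerns amikacin, which acts on the ribosome. Its usual acquired resistance, from a change in the 16S rRNA gene *rrs*, shows clearly in broth. Standard microdilution is the right test, and I have no reason to add agar dilution.

1. I will suspend fresh growth from each isolate, disperse the clumps and match a 0.5 McFarland standard. Then I will dilute into cation-adjusted Mueller-Hinton broth for a final inoculum of about 5 × 10⁵ CFU/mL.
2. I will inoculate panels for both isolates on the same day, with twofold amikacin dilutions, growth controls and purity plates. Our *Mycobacterium peregrinum* control strain will run alongside them.
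3. I will seal the panels and incubate them at 30 °C in ambient air. I will look on day three and continue to day four or five if control growth is insufficient.
4. Provided the control strain is in range, I will record the lowest concentration that prevents visible growth.
5. I will interpret each MIC against the current CLSI breakpoints and divide the later value by the earlier one. A single dilution is ordinary variation, whereas a reproducible rise of fourfold or more indicates a real shift.
6. If the later isolate reads 64 mg/L or higher, I will repeat the test and request *rrs* sequencing. I will also check relatedness before calling the resistance acquired, because she could have picked up a different strain.

If the two MICs agree and fall in the susceptible range, I will report that there is no evidence of acquired amikacin resistance in this sample.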